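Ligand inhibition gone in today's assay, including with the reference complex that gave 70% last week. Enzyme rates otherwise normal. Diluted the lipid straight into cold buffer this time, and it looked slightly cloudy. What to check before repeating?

Most likely the lipid came out of solution in the cold buffer, so little reached the enzyme. That fits the cloudiness, the normal rates and the failure of the reference, assuming it was made from the same dilution.

Make a fresh dilution exactly as last week. Warm the stock and check that it's clear, then add it to buffer at room or assay temperature while vortexing, with any carrier or detergent already present. If the complex needs preforming, allow the same incubation as before. Use glass for lipid stocks, and don't try to rescue today's tube, since its dissolved concentration is unknown.

Before repeating everything, run the reference with last week's preparation method and today's side by side, plus a matched vehicle control. Inhibition returning to about 70% with the old method alone settles it. A quick spin of the cloudy sample may show a pellet or surface film, though seeing neither doesn't exclude aggregates.

If the warm dilution is also cloudy, recheck the concentration and final solvent percentage, and try brief bath sonication. Add any calcium or magnesium last, since they can precipitate anionic lipids. If it's clear but still doesn't inhibit, suspect an oxidized or hydrolyzed stock and open a fresh aliquot, then try fresh protein for the complex.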